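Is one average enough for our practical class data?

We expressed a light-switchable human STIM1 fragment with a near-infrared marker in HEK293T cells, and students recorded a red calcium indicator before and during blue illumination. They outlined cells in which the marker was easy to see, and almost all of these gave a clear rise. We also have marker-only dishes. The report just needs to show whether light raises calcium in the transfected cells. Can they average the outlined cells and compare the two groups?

They can, and the standard analysis will answer that question.

The time to worry about favoring easily visible cells is when this kind of actuator goes into an unfamiliar host and depends on whatever Orai is present. In a β-cell line, strong expressers can give weaker signals than faint ones, so a bright sample undersells the tool, and adding the matching channel is the remedy. You are using HEK293T, where the actuator alone works in nearly every expressing cell and extra Orai1 brings no benefit. Your students' traces fit that behavior, so there is no reason to change plasmids or redraw the outlines.

Have them subtract background, take each cell's mean signal before illumination as F0, and compute (F − F0)/F0 at one agreed time. Around 100 seconds is a sensible start for the human fragment. They should average the cells within each dish, then compare actuator dishes with marker-only dishes, counting dishes as the replicates. Ask them to state how cells were chosen and to show the mean time course alongside the comparison.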